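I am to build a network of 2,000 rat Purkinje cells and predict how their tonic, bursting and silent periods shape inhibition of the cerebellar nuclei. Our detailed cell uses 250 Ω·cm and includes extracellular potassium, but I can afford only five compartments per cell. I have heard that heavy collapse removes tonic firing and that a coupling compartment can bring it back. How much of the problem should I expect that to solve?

I expect to recover the whole cycle at roughly 50 times the full model's speed, provided I also refit potassium accumulation. That is qualitative agreement, established for a hand-tuned rat model, so I can't promise matching spike times or synaptic responses. Still, plain collapse to three dendritic compartments would shorten the tree and deprive the nuclei of the tonic phase altogether. Even with added dendritic load, that route needs about 40.

My steps will be these.

1. I keep the soma and merge the tree into three successive cylinders. Each has radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ, where rᵢ and lᵢ are its branches' radii and lengths.
2. Between soma and chain I insert the coupler, initially 400 µm long and 3 µm in diameter, with the dendrites' active and passive properties. It and its dendritic neighbor get smooth-dendrite capacitance, and the distal two get spiny-dendrite capacitance.
3. I calculate C as original dendritic area divided by reduced dendritic area, coupler included. I multiply the original dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by C, recalculating whenever a dimension changes.
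4. I tune coupler length at our resistivity against every mode of the detailed cell. This deserves most of my time. Missing tonic firing calls for more length. Missing bursts call for a search both ways, since dendrites can be too short or too long to burst.
5. I refit potassium accumulation to the full model's tonic duration, first trying its rate coefficient divided by C.
6. I block the sodium-potassium pump in both models and confirm that they respond alike.

The resulting shape isn't anatomical, and my network prediction depends on how it handles input. I will build the five-compartment cell and compare its synaptic responses with the original's before making 2,000 copies.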